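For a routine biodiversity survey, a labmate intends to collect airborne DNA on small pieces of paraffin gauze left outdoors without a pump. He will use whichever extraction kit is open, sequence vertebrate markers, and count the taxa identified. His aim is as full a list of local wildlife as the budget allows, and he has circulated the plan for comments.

Specify both collector and kit. Even with Zymo Quick-DNA, its best match, small paraffin gauze delivers around half the taxa of larger, differently mounted dry cotton with DNeasy Blood & Tissue. Extract both with Zymo and they come out nearly level. The cause is undetermined, and the pattern is established only for two-day winter deployments in a Queensland urban wetland, so pilot them together elsewhere. Make cotton with Blood & Tissue the default, use both Mamm02 and V12S-U, and aim for more than a dozen collectors per site.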